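What if a control does some of the treatment's work? Psychologists who induce feelings of detachment may give their comparison group a nature video. Watching it alone in dim light also produces detachment, however, so the induction looks weaker than it is.

Pharmacologists compare the kinase inhibitor IPA-3 with an inactive relative, PIR3.5. For unknown reasons, the relative kills more cells than the inhibitor in some leukaemia lines, so subtracting its toxicity gives nonsense. Both comparators have effects of their own that get mistaken for background.

**Exercise**

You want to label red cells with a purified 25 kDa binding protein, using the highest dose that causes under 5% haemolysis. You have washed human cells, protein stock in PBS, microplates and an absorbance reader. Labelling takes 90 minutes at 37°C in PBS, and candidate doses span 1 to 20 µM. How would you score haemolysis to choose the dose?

**Solution**

Scoring requires a zero, and an unexpectedly active zero makes every effect look smaller. The tempting choice, PBS alone, corresponds to the video and the inactive relative. Washed red cells can lyse in it, whereas protein can protect them, probably by coating surfaces and membranes. Subtracting PBS could therefore lead you to approve a damaging dose.

Even a dose that reads the same as PBS has not been shown to be harmless. Define 0% with bovine serum albumin (BSA) in PBS, matched at every dose. Because BSA is much larger than your protein, prepare both molar and mass matches. Run buffer-only and fully lysed wells alongside, and calculate 100 × (test − BSA) / (full lysis − BSA) from supernatant absorbances. Choose the highest dose that stays below 5% against both matches.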